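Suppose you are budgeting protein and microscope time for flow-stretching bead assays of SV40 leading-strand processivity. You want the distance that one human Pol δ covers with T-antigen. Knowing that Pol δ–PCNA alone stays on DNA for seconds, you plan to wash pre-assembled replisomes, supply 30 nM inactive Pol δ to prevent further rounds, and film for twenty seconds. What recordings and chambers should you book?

**1. How long should each recording last?**

Allow many minutes, enough to see synthesis finish. With T-antigen, Pol δ remains for minutes, counting pauses, and dead enzyme takes its place only once it has left. A twenty-second movie would cut events short and understate processivity.

**2. Can the chamber containing dead enzyme supply the unperturbed run length?**

No. Uninterrupted runs measure longer when either dead or active Pol δ is present. Take the reference value from washed replisomes with no competitor, bearing in mind that their runs approach the resolution of about 0.2 kb. Tabulate pause-free runs separately from total distance across pauses, which shifts less.

**3. Which conditions belong in the schedule?**

You need a washed baseline, dead enzyme and an equal concentration of active enzyme. Compare their full trajectories, since final lengths alone confuse displacement with blocked extension by later polymerases. Only stopping earlier than the baseline would indicate displacement. Book long recordings for all three, plus T-antigen-only chambers with and without dead Pol δ, which somewhat lengthens unwinding too.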